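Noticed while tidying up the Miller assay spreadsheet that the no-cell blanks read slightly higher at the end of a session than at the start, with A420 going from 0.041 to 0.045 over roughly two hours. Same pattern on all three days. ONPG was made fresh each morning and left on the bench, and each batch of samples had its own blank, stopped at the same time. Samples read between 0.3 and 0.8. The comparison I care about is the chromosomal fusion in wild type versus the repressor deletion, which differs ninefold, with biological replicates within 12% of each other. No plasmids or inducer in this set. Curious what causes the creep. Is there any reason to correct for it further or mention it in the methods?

The creep is most likely slow spontaneous hydrolysis of ONPG as it sits in solution at room temperature, releasing a little yellow o-nitrophenol. It needs no further correction, because each batch had its own blank, stopped at the same time, so subtracting that blank already removes it.

Even uncorrected, 0.004 is only about 1.3% of your lowest reading and 0.5% of your highest. That is well inside your 12% replicate spread and has no bearing on a ninefold difference.

The drift doesn't need a mention in the methods either. It is enough to write, "ONPG was prepared fresh daily, and readings were corrected against a no-cell blank incubated and stopped in parallel with each batch." Keeping the ONPG on ice and in foil should reduce the creep in future, but your existing data are fine to use as they stand.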